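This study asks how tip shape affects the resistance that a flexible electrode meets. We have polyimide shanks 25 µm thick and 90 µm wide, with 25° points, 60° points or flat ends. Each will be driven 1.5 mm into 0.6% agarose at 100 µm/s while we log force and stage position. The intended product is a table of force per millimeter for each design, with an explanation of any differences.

Trials will be classified by crack shape before averaging. Sharp, thin tips usually cut straight cracks at almost constant force, whereas blunt tips can form cones and compress the gel, steepening the slope tens of times or more. The 60° design may do either, so its overall mean could describe neither behavior.

1. We will run full-depth pilots, including flat ends, and choose a load cell with generous headroom.

2. We will film insertions using DiI at 2 mg/mL in ethanol, which enters cracks after a lag of seconds. We will record crack shape, switches and actual penetration.

3. We will fit slopes before puncture (Ki) and afterward (Ke). A ratio Ke/Ki above about 0.3 suggests cones, but the film will decide.

4. We will record withdrawal force and film lubricated repeats, since friction can multiply force severalfold and lubricant might alter cracking.

5. We will tabulate slopes by design and crack shape, with each shape's frequency.

Because laboratories report mixed results for sharp probes, we will verify even the 25° design's behavior.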